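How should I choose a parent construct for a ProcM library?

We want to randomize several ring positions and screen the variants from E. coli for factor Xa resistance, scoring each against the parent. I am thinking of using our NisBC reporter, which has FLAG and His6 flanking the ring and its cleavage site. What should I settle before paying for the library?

The usual move is to fit the ProcA leader and keep everything else, but that parent gives no resistant product with ProcM. You would have no useful baseline and could reject good rings because of their tag.

Exchange FLAG for HA and retain His6, which gives this reporter detectable, though not necessarily complete, cyclization. Set your baseline by capturing His6, detecting HA, and taking 100 times the digested signal over the mock-digested signal, alongside a control without ProcM. Order the library on the HA parent.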